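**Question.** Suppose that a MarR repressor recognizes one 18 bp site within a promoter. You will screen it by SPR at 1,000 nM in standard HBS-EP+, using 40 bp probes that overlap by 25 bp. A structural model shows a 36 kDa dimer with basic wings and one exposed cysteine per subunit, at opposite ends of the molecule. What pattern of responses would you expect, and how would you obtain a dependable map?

**Model answer.** The obvious concern is that tiling will split the site, but a 25 bp overlap guarantees that any 18 bp sequence lies intact on at least one probe.

More significant is that the protein carries outward-facing reactive groups into an assay that measures mass. Groups unable to reach a partner within their own complex remain available to neighboring complexes. The larger particles that result can produce so much background that selective binding disappears into it.

These cysteines cannot pair within the dimer, but could join one dimer to the next, and HBS-EP+ supplies no reductant. Instead of one or two positive probes, there may be high responses throughout, inviting the false conclusion that the repressor coats the DNA. Neither the occurrence nor the size of this inflation can be predicted, as evidence is limited and some MarR proteins release DNA when oxidized.

Nevertheless, even a lone cysteine can cause an oxidized MarR repressor to respond strongly on every tile, probably because of disulfide-linked multimers, so that the operator is visible only after reduction. The first screen should therefore have fresh 1 mM DTT in both running and dilution buffers, and cover 10, 100 and 1,000 nM with an unrelated control probe. Any uniform binding calls for a repeat with pre-reduced protein and DTT, with everything else constant. A collapse to a few probes would implicate oxidation. Lower concentrations, extra salt and competitor should wait until that test is done.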